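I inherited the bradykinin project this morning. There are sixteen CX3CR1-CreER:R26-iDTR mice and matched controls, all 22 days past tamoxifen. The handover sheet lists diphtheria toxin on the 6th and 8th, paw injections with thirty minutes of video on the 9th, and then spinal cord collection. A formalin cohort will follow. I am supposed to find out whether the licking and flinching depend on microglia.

The 9th is only one day after the second dose. Macrophages in the dorsal root ganglia will probably be missing then, since waiting 22 days protects monocytes and skin macrophages but leaves these cells vulnerable. They can drive pain themselves. If flinching fell, I couldn't say which loss was responsible, and I have no measured bias to subtract.

I'll move both the bradykinin and the filming to the 11th. On that third day, ganglion macrophage numbers should be back, with the cord still nearly empty of microglia.

The dissection list also needs to grow. From every filmed mouse I want cord and lumbar ganglia for Iba1, plus paw skin for F4/80. I'll call the ablation selective only if ganglia and skin resemble controls and the cord stays depleted. The formalin cohort gets identical staining, because an effect confined to phase two could also come from macrophage loss.

This window rests on little evidence, so I'll request pilot mice for counts before toxin and on days 2–4. My conclusion can't specify spinal microglia, since those in the brain go too.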